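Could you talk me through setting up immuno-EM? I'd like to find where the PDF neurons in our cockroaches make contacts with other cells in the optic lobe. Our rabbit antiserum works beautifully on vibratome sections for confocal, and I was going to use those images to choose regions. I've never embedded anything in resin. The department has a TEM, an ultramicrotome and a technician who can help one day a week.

Use pre-embedding immunoperoxidase, which builds on your vibratome protocol, and allow two to three months.

1. Fix in 4% paraformaldehyde with 0.1, 0.25 or 0.5% glutaraldehyde in 0.1 M phosphate buffer for about four hours. Keep the highest concentration that preserves staining.
2. Cut 50 µm sections, quench in 1% sodium borohydride for 20 minutes and rinse well. Replace Triton, which destroys membranes, with freeze-thawing in 30% sucrose.
3. Block, incubate in antiserum for 48 to 72 hours at 4°C, then use biotinylated secondary, ABC and DAB. Include a no-primary control.
4. Postfix in 1% osmium for 45 minutes, dehydrate, infiltrate with Epon and cure flat between Aclar sheets for 48 hours at 60°C. Do the osmium and resin work in a hood with your technician.
5. Photograph the brown fibers, using your confocal images as a guide, then remount that region and cut serial 70 nm sections onto coated slot grids. Include faint branches and the stretches between varicosities, since clear-vesicle synapses can lie where there is little peptide to stain.

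Practice on unlabeled tissue first, and view some grids without counterstain to spot faint label. If DAB hides the vesicles, switch to silver-enhanced nanogold. If penetration is poor, try post-embedding immunogold, which often suits peptides.

Call a contact a synapse only when a presynaptic density and clustered vesicles persist across sections. Record dense-core vesicles elsewhere too, because PDF may well be released away from synapses.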